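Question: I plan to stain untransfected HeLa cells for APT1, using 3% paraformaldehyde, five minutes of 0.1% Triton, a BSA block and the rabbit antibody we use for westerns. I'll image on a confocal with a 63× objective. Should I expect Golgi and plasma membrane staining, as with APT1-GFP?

Best answer: You're asking an antibody that recognizes unfolded protein to find it folded and crosslinked, when its binding site may be out of reach. Some mutant bacterial surface proteins blot normally and reach the surface, yet won't stain there, probably because their fold conceals the sites.

Endogenous APT1 is probably concealed too, so you may see nothing and wrongly decide that your cells have little. Don't tune the protocol towards the GFP pattern, which appears to be caused by the tag.

In place of Triton, give 30 minutes in 5% SDS, 10 mM Tris, 1 mM EDTA, pH 9.0, then 5 minutes at 95°C, and wash well. That can uncover a mainly mitochondrial signal. Not every lab finds this, so compare both treatments, co-stain mitochondria for TOM20, and check that knockdown removes the signal.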